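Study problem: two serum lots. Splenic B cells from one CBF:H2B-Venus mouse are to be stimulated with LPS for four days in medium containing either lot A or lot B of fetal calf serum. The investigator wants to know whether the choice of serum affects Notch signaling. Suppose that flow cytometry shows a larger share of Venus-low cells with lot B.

Most people would first compare total Venus-low percentages and conclude that lot B suppresses Notch.

**1. Why is that unsafe, even if both cultures divide equally?**

Division dilutes H2B-Venus, but in these LPS cultures, cells further along plasma cell differentiation are more often dim at the same division number. A serum that favors differentiation could therefore enlarge the dim population without altering Venus at any given stage.

**2. How should the lots be compared?**

Label the cells with a division dye before plating, and stain for CD138, B220 and viability at harvest. Compare the Venus-low percentages of A and B within each combination of dye peak and CD138 level. A gap that disappears on matching points to a different mix of cells.

**3. What is needed before calling the dim cells unsignaled?**

An endogenous target must be measured, since about half of fresh marginal zone B cells in these mice are dim despite high Hes1. Stain Hes1 in both Venus fractions, and flag lot B for reduced Notch activity only if matched cells show both less Venus and less Hes1.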